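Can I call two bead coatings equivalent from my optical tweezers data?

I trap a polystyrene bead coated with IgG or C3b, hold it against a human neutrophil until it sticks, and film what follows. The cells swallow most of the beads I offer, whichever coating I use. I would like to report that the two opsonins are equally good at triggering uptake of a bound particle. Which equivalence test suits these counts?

No test on those counts will support that claim, because you imposed every contact. Beads presented by micropipette can be engulfed readily with either coating, although in suspension many bound C3b beads stay outside while most IgG beads go in. Prolonged contact is a suspected but unproven cause. Tweezers may share the problem, so check with freely mixed cells.

1. Attach an Atto647 oligonucleotide covalently to the beads, then coat at matched densities below the uptake plateau. Include uncoated controls.
2. Shake about ten beads per cell, without serum, for 10–25 minutes at 37°C.
3. Chill and split. Give one half buffer and the other 1 µM complementary oligonucleotide carrying BlackBerry Quencher, which darkens only exposed beads. Fix after ten minutes on ice.
4. Measure background-subtracted mean fluorescence of all neutrophils by flow cytometry, with quencher (Q) and without (U). The same ratio for free beads gives r.

Rank the coatings within each donor by the internalized fraction, (Q/U − r)/(1 − r), which assumes uptake leaves the dye's brightness unchanged. Keep your films for describing how engulfment proceeds.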